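To test whether a mouse genotype alters macrophage migration, it is natural to count peritoneal macrophages four days after thioglycollate and read a normal count as normal migration. That count can miss a migration defect entirely.

In heme oxygenase-1 heterozygous (HO-1+/−) mice on a C57BL/6J background, day-4 counts of F4/80-positive cells are comparable to wild type. Yet their macrophages migrate less in transwells, both at baseline and toward MCP-1 or VEGF, and their blood monocytes migrate less toward MCP-1. Four hours of lipopolysaccharide (LPS) substantially lowers the peritoneal count in wild-type mice but produces no clear fall in the heterozygotes.

One possible explanation for the normal count is that mutant cells both enter and leave more slowly, and the effects cancel. This isn't established, and thioglycollate may simply recruit too strongly for a partial defect to matter. Slow emigration is a likely but unproven explanation for the LPS result, which could instead reflect a weaker response to LPS, such as less adhesion or less cell death.

Add the LPS challenge by default, since it reveals a difference that the plain count misses, and start with it in similar lines. A transwell works for detecting the motility defect without LPS.

1. Inject 1 mL of 4% thioglycollate intraperitoneally. On day 4, give mice of each genotype either 1.25 µg LPS in 250 µL or PBS alone, by the same route.
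2. Lavage four hours later and count F4/80-positive cells. Compare the size of the fall between genotypes directly, because significance in only one does not establish a difference.
3. Whatever the counts show, run a transwell on macrophages unexposed to LPS. Cells elicited with 3 mL of 3% thioglycollate work. Place 100,000 in serum-free medium with 0.5% BSA above 5 µm pores, with or without 10 ng/mL MCP-1 below, and count the underside after 18 hours.

Late counts do not always hide this genotype's effect. After prolonged high-fat feeding, mice with HO-1+/− marrow have less macrophage infiltration in visceral fat than mice with wild-type marrow. How often masking occurs with other genotypes, backgrounds, irritants or time points isn't established, so don't assume those counts are safe. Plain counts remain appropriate when accumulation itself is the question.

For a quick check in your own line, run the transwell on adherence-purified day-4 macrophages from mice given no LPS, using equal numbers of live cells from each genotype. Do not call migration normal from a normal day-4 count alone.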